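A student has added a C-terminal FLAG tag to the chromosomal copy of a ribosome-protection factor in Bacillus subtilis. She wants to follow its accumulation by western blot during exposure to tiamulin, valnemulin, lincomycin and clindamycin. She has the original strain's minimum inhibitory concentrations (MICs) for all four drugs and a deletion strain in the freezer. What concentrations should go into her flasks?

An MIC reflects the cell's background tolerance multiplied by the protection its factor supplies. For one drug, call these B and P, and let tagging divide protection by L. The knockout's MIC is then B, the parent's is BP, and the tagged strain's is BP/L. It follows that:

Loss, L = parent MIC / tagged MIC.

Retained protection, P/L = tagged MIC / knockout MIC.

Nothing makes L constant across drugs. It can be one for a compound and eight for its analogue, although how often this happens is unknown. She must therefore measure all three strains together on all four drugs, using twofold dilutions from B to 2BP and repeating any single-step difference.

Following induction requires P/L to stay well above one for each drug, so some loss is acceptable. A value near one calls for another tag.

Her flasks will contain cells whose MIC is BP/L. If L is eight, a quarter of the parent's MIC is twice theirs. She should set each dose series from the tagged MIC, check growth alongside the blots, and use the tagged strain as the reference for any mutants derived from it.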